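A label has a surface of its own, which can supply contacts or spoil them. In bacteria, a protein fragment stripped of its pairing domain may still localize when joined to fluorescent mCherry, probably because mCherry sticks weakly to itself. The deleted domain then seems dispensable.

In leaves, two interacting proteins can be traced by giving each part of a fluorescent protein. Trading the parts can erase the signal from one kind of organelle, possibly by hiding an address sequence. Both results describe protein and tag jointly.

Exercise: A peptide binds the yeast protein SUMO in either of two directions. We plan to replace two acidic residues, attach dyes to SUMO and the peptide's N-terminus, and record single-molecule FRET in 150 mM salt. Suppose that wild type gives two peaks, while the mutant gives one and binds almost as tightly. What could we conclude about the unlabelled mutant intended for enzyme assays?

Solution: The mutation is never observed apart from a label, which may enlarge or conceal its effect. As with the bacterial fragment, two alterations are being read as one. As with the dark organelle, the likely error is a false absence. Binding could stay tight through the other direction, so we might wrongly declare the peptide unidirectional.

We can conclude only that the labelled mutant shows one detectable state. In dockerin–cohesin complexes, a terminal dye can disfavour one orientation enough for a weak mutation to seem absolute, although labelled wild type retains both. Without dye, that orientation can remain the commoner one. Whether SUMO behaves similarly needs testing. Establish an NMR readout that distinguishes the directions, and apply it to labelled and unlabelled mutant complexes. Convert each fraction f to odds, f/(1−f), take their ratio as the dye bias, and use the unlabelled fraction to interpret the enzyme assays.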